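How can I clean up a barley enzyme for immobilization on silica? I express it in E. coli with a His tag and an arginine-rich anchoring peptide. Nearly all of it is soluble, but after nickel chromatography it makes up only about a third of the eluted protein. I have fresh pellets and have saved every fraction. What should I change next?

Most people would add nuclease and load quickly, but that may miss the main loss: cationic fusions often bind nickel poorly, possibly through tag masking. Instead, bring your unspun lysate to 0.2% sarkosyl (N-lauroylsarcosine) and mix gently for 15–18 hours at room temperature. Then clarify, load, wash, and elute with imidazole buffer also containing 0.2% sarkosyl. Dialyze out the detergent. Capture and purity can rise substantially without unfolding the protein. Only a few proteins have been tested, so compare flow-through blots and specific activity against an untreated portion.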